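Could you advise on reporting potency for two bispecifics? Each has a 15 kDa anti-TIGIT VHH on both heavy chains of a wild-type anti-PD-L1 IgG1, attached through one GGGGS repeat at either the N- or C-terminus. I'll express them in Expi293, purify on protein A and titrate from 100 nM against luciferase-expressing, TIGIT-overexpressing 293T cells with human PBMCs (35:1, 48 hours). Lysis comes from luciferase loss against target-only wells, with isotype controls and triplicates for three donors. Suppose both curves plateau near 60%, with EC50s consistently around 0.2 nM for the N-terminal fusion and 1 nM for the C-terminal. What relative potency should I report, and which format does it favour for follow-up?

Killing in this assay should come mainly from NK cells. The VHHs bind TIGIT on the target, the wild-type IgG1 Fc engages CD16a, and the NK cell degranulates. The EC50 therefore reflects the whole bridge, including target binding, avidity and how the Fc is presented, while the plateau shows how much lysis is achievable at saturation.

With a linker of only five residues, it is natural to wonder whether a VHH could cover the CD16a site and reduce killing however well the target is bound. That site lies in the lower hinge and the top of CH2. An N-terminal VHH sits at the far tip of the Fab, and a C-terminal one hangs from the bottom of CH3. Both are several nanometres away, and the short linker gives them little reach. Substantial obstruction would also tend to lower maximal lysis, whereas your two formats reach the same plateau. It is an unlikely explanation here, and it gives no reason to discount the comparison.

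**Report the N-terminal fusion as about fivefold more potent than the C-terminal fusion (EC50 0.2 versus 1 nM), with similar maximal lysis of about 60%.** With the C-terminal format as the reference, that is a relative potency of roughly 500%. The molecules have essentially the same mass, so the ratio holds in either molar or mass units, and your 100 nM starting concentration is high enough to define both plateaus.

Fit four-parameter curves for each donor, sharing the top, bottom and slope between formats where the fits support it. Calculate the EC50 ratio within each donor, then give the geometric mean and its confidence interval, using the three donors as the independent replicates. Describe it as potency in PBMC-mediated killing of TIGIT-overexpressing 293T cells at 35:1 over 48 hours. The result favours taking the N-terminal fusion forward.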